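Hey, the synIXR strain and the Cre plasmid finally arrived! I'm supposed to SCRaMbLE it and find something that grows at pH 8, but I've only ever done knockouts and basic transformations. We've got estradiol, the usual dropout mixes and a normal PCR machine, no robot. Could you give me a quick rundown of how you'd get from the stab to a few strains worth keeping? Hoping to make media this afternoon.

You'll transform in Cre, induce briefly and select where the parent can't grow. Today, make YPD, dropout medium for the plasmid's marker (check it against the strain's genotype), and YPD plates with 100 mM HEPES at pH 7.5, 7.8, 8.0 and 8.2. Add filter-sterilised buffer after autoclaving and check the final pH.

1. Streak the stab on YPD at 30°C and freeze a stock.
2. Spot the parent on the pH series. If it grows well at 8, select higher.
3. Transform with your usual lithium acetate method.
4. Dilute selective overnights of three transformants to OD600 0.2. Add 1 µM estradiol for about four hours, keeping an uninduced control.
5. Wash, recover in YPD for an hour or two, and spread roughly 100,000 and a million cells on separate alkaline plates. Plate dilutions on plain YPD too, where fewer colonies after induction suggests Cre worked.
6. After three to seven days, restreak about twenty colonies that beat the control. If none do, select at a slightly lower pH and repeat with the winners.
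7. Grow them in YPD and replica plate to find colonies that have lost Cre, which keeps them stable.
8. Retest against the parent and freeze those that hold up. Even with a blank control, many may be unrearranged, since induction favours cells that escape recombination. Use PCRTags to look for deletions and PCR across loxPsym sites for inversions, and sequence a few negatives.

If few are rearranged, repeat with a reporter that Cre flips from Ura+ to Leu+, selecting on alkaline plates lacking leucine (the parent must be ura3 leu2).

Check your keepers on dropout plates too, because synIXR can lose MET28 or LYS1.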